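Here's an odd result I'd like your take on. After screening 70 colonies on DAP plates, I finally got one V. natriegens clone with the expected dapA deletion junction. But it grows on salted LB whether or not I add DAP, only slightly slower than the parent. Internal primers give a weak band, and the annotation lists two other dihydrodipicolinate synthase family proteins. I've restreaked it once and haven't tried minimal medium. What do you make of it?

My best bet is that intact dapA is still there. The junction shows that some chromosomes carry the deletion, but the internal band and DAP-independent growth suggest that others don't. Added DAP may not rescue true mutants in V. natriegens, possibly because of poor uptake, so your plates may favour cells that keep a copy. That would fit one hit in 70.

Most likely you have a duplication, with one copy deleted and one retained, or an unresolved single crossover if you used a suicide plasmid. Next comes a mixed clone, since one restreak may not separate mutant from parent. Compensation by the other two proteins is a distant third, because that family includes lyases and aldolases with different jobs. Salted LB shouldn't supply enough DAP to rescue a true auxotroph, so minimal medium can wait.

Restreak twice on 0.3 mM DAP, with antibiotic if the deletion is marked, then patch about 50 colonies with and without DAP. Include the tiny, late ones, which are your best candidates. Test a dozen with the internal primers and a pair outside both homology arms, alongside parent and water controls.

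If some colonies need DAP and lose the internal band, it was a mixture, and you should freeze those straight away. If every colony keeps both the junction and the internal band, sequence that band to exclude mispriming on a paralogue. Real dapA sequence points to a second copy, which long-read genome sequencing should locate. Only if dapA is absent and growth persists would I pursue the paralogues, by testing whether either complements an E. coli dapA mutant.

If you need to rebuild, supply a tightly regulated inducible dapA first, then delete the native gene with a selectable replacement while inducing. Before attempting an uncomplemented mutant, see whether up to 1 mM DAP rescues growth without inducer, checking that your stock contains the meso isomer.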